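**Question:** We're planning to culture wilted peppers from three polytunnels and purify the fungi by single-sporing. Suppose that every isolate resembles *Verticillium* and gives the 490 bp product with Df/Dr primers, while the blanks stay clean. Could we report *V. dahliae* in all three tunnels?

**Best answer:** You'd be trusting one identifier among organisms it may never have been tested against. Any that share it get counted as the target. In mouse pancreas preparations, for instance, surface cells carry the usual stellate cell markers and inflate the apparent purity. Your band could similarly lump different fungi together, putting *V. dahliae* on record for a tunnel that yielded none.

Pepper also hosts *Gibellulopsis nigrescens*, which looks similar and can give that very product. *V. isaacii* and *V. longisporum* A1/D1 can amplify too. On your evidence, write "presumptive *V. dahliae*; *G. nigrescens* not excluded". To drop the qualification, sequence each isolate with ITS1/ITS4, show that it groups with authenticated *V. dahliae* references, and exclude *V. longisporum* with a properly controlled A1f/A1r PCR.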